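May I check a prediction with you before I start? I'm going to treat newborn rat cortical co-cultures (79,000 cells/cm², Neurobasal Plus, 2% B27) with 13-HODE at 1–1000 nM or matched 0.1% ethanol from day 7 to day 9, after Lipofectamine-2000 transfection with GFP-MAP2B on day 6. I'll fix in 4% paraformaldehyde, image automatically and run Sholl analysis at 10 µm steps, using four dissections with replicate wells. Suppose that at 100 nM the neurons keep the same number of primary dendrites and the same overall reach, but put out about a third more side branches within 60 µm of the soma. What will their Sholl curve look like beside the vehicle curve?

Your label deserves the first look, because GFP-MAP2B also binds and stabilises microtubules, and overexpression can alter dendrite shape. Both groups receive it before treatment, however, along with the same Lipofectamine exposure, so it should mainly set a shared baseline. To hide your effect, it would have to miss most of the new branches. It may miss actin-rich filopodia, but true dendritic branches contain microtubules and should be visible after paraformaldehyde fixation. Sparse transfection also helps by separating individual arbors.

The treatment could do more than intended too, since an oxidised lipid or its ethanol vehicle might injure neurons. But 100 nM 13-HODE is a low dose of a relatively unreactive hydroxy fatty acid, B27 supplies antioxidants and albumin that binds some of it, and the ethanol is matched. Injury sufficient to reshape the curve would usually cause beading, retraction or lost dendrites, which does not fit preserved reach with extra branches. Albumin binding may affect potency, but you have already specified the response at this dose.

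Finally, Sholl analysis counts ring crossings, so branches shorter than 10 µm or running parallel to a ring can go uncounted. That will trim the difference, but would erase it only if nearly all the additions were tiny stubs, which there is no particular reason to expect.

You should see the curves start together at the innermost ring, where crossings mostly reflect primary dendrites. The 100 nM curve should then rise above vehicle over roughly 20 to 60 µm, with a higher peak if the usual peak lies there. It should rejoin vehicle somewhat beyond 60 µm, as the extra branches end, and reach zero at about the same radius. The area under the curve will be modestly larger, and the rise in crossings will probably be less than a third, because the unchanged primary dendrites also contribute to each count.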